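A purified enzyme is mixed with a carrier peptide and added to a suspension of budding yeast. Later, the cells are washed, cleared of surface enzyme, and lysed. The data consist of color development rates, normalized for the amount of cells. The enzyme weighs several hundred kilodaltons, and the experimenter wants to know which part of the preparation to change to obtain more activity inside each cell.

Activity per cell equals internalized enzyme multiplied by activity per molecule. If the wall limited entry, removing it would raise the first factor. With Xfect in Saccharomyces cerevisiae or Candida utilis, removal changes delivered activity little, so keep cells intact. Buffer matters most, and growth phase also contributes. It follows that you should harvest below an OD600 of 1 and deliver in salt-free 10 mM MES, pH 6.0. In C. utilis, expect roughly double to triple the standard PBS signal. Strain coverage is thin, so compare both buffers yourself, assaying free enzyme to check the second factor.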